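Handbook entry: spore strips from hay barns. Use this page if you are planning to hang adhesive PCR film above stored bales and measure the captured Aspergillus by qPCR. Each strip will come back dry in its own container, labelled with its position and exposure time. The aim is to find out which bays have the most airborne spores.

1. Sample with Microseal 'B' (MSB1001B). Direct extraction does not suit every adhesive, and surviving the beater is no proof of good recovery.
2. Do not soak strips in acetone or ethanol. Extracting the dried residue can lose all signal, for reasons still unknown.
3. Put the film itself, 3 × 1 cm and loosely folded edge to edge, into a PowerSoil Pro bead tube with 800 µL of lysis solution. This can roughly match film-free recovery for Aspergillus dried on from liquid. Recovery from barn deposits is not established.
4. Break the spores with two sets of three 45-second cycles at 4.5 m/s, with 15-second rests. Ice after each set to limit heating, finish the kit and elute in 36 µL of C6.
5. Read negatives cautiously, because loads under about 100 spores may be missed and larger ones occasionally fail.
6. Since the evidence is thin, test beforehand with triplicate 10,000-spore pieces, film-free spores and a blank film. Add known DNA to extract aliquots, and dilute or clean any that amplify late.

Hang strips only once recovery is within about twofold of film-free spores, confirmed at barn loads.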